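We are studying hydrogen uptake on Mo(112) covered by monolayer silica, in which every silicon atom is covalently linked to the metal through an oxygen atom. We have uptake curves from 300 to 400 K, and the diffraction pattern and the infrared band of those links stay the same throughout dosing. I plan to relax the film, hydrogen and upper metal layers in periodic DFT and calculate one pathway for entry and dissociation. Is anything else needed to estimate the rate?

Your single relaxed pathway is appropriate. A second series, with the film pinned laterally but free in height, is useful when a weakly bound sheet has an unknown position and can slide to accommodate each intermediate. Your film is bonded to the metal, and your measurements show that it stays so during dosing. Its registry is established, so that comparison is unnecessary.

Build all states from the optimized structure, fix the bottom molybdenum layers and relax the rest. Run nudged elastic bands from gaseous H₂, through a ring opening, to the dissociated state, at a coverage that matches your experiment. Take the highest point along the path as the transition state, since endpoint energies would miss a barrier at the opening. Repeat on uncovered molybdenum for reference.

Convert the free energy barriers with k = (k_BT/h) exp(−ΔG‡/k_BT), applying site area and pressure factors to adsorption. Include desorption in the kinetic model, then compare the predicted uptake and its temperature dependence with your curves.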